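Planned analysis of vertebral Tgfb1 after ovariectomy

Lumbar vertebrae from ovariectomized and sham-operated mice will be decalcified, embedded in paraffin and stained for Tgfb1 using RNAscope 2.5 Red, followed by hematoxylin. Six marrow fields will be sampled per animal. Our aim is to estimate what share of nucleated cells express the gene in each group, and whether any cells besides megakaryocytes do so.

A quick brightfield tally would put the share too low and wrongly present megakaryocytes as nearly the sole source. In this material, most marrow cells show signal once the red reaction product is viewed by fluorescence. Expression will therefore be scored through a TRITC filter under mercury lamp illumination, with brightfield supplying cell identity.

All six fields will be acquired in both modes. The main fluorescence exposure will resolve weak puncta and remain fixed between groups, supplemented by a shorter one for saturated cells. Adjacent sections will receive dapB and a positive-control probe. The dapB images, acquired identically, will define the background that expression must exceed. Because trabecular bone and erythrocytes autofluoresce, diffuse signal and signal also present in green will be set aside.

Our initial counting rule will assign fluorescent puncta to cells outlined in brightfield, with a threshold admitting less than 1% of dapB cells. Subthreshold cells will be labeled "not detected" only in vertebrae with confirmed RNA preservation.

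The effect of ovariectomy will be judged from each animal's fluorescence-positive fraction, with signal strength analyzed as a separate endpoint.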